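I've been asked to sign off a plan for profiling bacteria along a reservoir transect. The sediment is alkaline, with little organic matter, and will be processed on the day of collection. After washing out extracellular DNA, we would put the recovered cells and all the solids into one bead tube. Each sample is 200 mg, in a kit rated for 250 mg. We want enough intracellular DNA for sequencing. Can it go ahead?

Overloading is the obvious worry, but we are within the kit's rating.

What holds my attention is the assumption that putting more of a sample in must get more out. That requires the extra material to be harmless during extraction. If it catches the product or obstructs its release, it can reduce the return from everything else in the vessel.

Our grains would bring in attached bacteria, but they would also surround the cells we had already washed free. They might adsorb DNA or shield cells from the beads; nobody has established which, if either. We could end up with weak libraries and blame a barren reservoir.

So I won't sign yet. At an ordinary load, sediment in the tube can lose more intracellular DNA than it adds, and recovery can fall below 1%. Soil, compost and sludge can benefit from retaining solids, but I can't borrow their protocol on trust. The sediment evidence is narrow and other labs' findings vary, so I need a pilot.

I'll add about 10^7 each of distinguishable gram-positive and gram-negative cells to replicate samples and wait 15 minutes. After three phosphate washes, each cleared at 500×g, I'll collect the cells at 10,000×g. Then I'll extract cells, solids and their combination in the same buffers, comparing spike recovery, native 16S yield and community profiles. If cells alone beat the combination, the solids get omitted or extracted separately.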